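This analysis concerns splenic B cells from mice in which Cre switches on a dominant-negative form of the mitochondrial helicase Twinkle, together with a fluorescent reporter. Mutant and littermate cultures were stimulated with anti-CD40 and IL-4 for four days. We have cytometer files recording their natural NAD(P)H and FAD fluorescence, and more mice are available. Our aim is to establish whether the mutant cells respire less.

These cells have had impaired mitochondrial DNA replication for days. Acute inhibition makes NADH accumulate and lowers FAD/(NAD(P)H+FAD), but chronically impaired B cells can miss nearly the whole NAD(P)H gain of activation. With FAD similar or higher, their ratio can exceed that of controls despite lower respiration. The existing files therefore cannot settle the question, and we will proceed as follows.

1. We will prepare resting and activated cells of both genotypes and match surface-marker subsets. Reporter-negative cells in mutant cultures will be internal controls.

2. Aliquots will equilibrate for 45–60 minutes in media with and without glucose, then run at constant temperature.

3. Using 355 nm excitation, we will collect NAD(P)H at 450/50 and FAD at 560/40, after verifying that antibodies and reporter affect neither. We will report both medians and the ratio calculated from them.

4. After a baseline, we will add oligomycin, titrated around 10 µM, and read to a plateau. This is the key test, because respiring cells gain NAD(P)H. A high ratio with little response will suggest impairment.

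5. A separate starved aliquot will receive 10 mM glucose. Rising NAD(P)H and a falling ratio will indicate glucose use. Compensating mutants may respond more, changing the gap between genotypes.

6. About 5 µM FCCP will follow oligomycin and should reverse the rise in controls. After rotenone and antimycin A, at 1 µM each, we will read repeatedly because mutants can briefly overshoot.

7. We will confirm any defect by oxygen consumption, since the ratio cannot rank genotypes.

Evidence for the reversal is limited and results differ between laboratories, so our controls must establish its direction and size. Claims about NADH versus NADPH, or pool size versus oxidation, will require biochemical assays.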